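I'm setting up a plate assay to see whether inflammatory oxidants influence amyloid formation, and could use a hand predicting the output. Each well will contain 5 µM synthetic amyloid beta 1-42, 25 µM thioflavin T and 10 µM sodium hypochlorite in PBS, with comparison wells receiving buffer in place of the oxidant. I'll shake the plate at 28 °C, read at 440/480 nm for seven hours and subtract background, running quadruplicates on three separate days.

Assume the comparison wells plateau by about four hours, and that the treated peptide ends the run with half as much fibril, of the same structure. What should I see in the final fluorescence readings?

The signal depends on how much fibril forms, how much dye remains to bind it, and how brightly that dye emits, so it helps to follow where the hypochlorite goes. Its fastest target is Met35, which should consume about 5 µM almost immediately. The remaining 5 µM meets roughly 30 µM of histidine and amino groups on the peptide, as well as the thioflavin T. Little free hypochlorite will remain by the time fibrils accumulate.

The main concern is that some oxidant destroys dye and so mimics inhibition. Even at one dye molecule per remaining oxidant, you would keep about 20 of your 25 µM, or 15 µM if the dye met all the hypochlorite before the peptide did. That is still a large excess over the binding sites on 2.5 µM of fibrillar peptide, since each site spans several peptide molecules. The response to dye is fairly flat in this range, and less free dye also absorbs less excitation light. Seriously distorting a twofold difference would take the loss of most of the dye, and there is too little oxidant for that. Adding hypochlorite after the peptide keeps the loss smallest.

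The other question is what the missing half of the peptide contributes. It will remain as monomer or non-fibrillar assemblies, which generally give little thioflavin T fluorescence. Because you stipulate the same fibril structure, the fibrils that do form should have similar brightness per unit mass, and the excess dye keeps the signal roughly proportional to that mass.

You should therefore see final background-subtracted fluorescence in the treated wells at about half that of the comparison wells. The comparison trace will be flat from around four hours, while the treated trace may have levelled off or still be climbing at seven. If it is still climbing, the difference may reflect delayed assembly rather than a lower eventual yield.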